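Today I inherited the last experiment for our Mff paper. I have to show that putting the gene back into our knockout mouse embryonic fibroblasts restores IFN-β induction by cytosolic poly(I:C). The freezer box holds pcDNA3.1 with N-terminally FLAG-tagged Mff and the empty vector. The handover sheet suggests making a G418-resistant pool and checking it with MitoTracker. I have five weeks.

What I need back is unphosphorylated Mff, since that is what helps MAVS cluster. A selected pool may carry Mff that is overphosphorylated at the AMPK site. It could look rescued by MitoTracker and FLAG blot while responding like the knockout, so I will skip selection.

I'll lipofect 1.25 µg per well in six-well plates, giving parental and knockout controls the same mass of empty vector. DNA alone can induce interferon, so every group gets unstimulated wells. I'll keep the medium fresh to avoid activating AMPK.

Around 24 hours later, I'll transfect low-molecular-weight poly(I:C) at 1 µg/mL and collect RNA after eight hours. Waiting longer could hide the difference as the parental response fades.

The phosphorylation explanation has only narrow support, so I want my own blot. I'll divide phosphorylated by total Mff and look for a ratio near the parental one. I'll call it a rescue if IFN-β also exceeds the vector knockout and MAVS becomes punctate. Should we need a line to bank, I'll make S146A after checking our isoform's numbering.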